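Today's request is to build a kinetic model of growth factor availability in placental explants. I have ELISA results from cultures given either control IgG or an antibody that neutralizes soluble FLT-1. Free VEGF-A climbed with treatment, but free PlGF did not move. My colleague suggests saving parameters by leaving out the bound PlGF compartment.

Dropping that compartment assumes the antibody would have freed any bound PlGF. Yet it could release VEGF-A and leave PlGF attached, despite their overlapping sites, so I need to check. I'll preload immobilized FLT-1 with each ligand separately, then add antibody or isotype for about six hours at constant ligand. After washing, I'll detect what is retained and calculate release as 1 − (antibody signal / isotype signal), with background subtracted. Unless PlGF comes off, its flat level cannot justify the simplification, and I'll keep the compartment until we measure the complexes.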